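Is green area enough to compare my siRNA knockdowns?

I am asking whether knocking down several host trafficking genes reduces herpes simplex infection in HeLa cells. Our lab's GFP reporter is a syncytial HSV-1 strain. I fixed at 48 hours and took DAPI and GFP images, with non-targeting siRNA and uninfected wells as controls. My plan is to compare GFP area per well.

Best answer: It may not be. Fused cells can lose GFP as they die yet stay attached, so heavily infected wells could look protected.

Also identify syncytia purely from DAPI, as large groups of closely packed nuclei. Adjust the cutoffs to catch hand-marked examples while leaving equally dense uninfected monolayers almost clear. Present syncytium count and area alongside GFP area and cell number. A protective knockdown should reduce fusion and fluorescence without depleting cells.

This fading was seen with another virus, so check your own overlays for clusters that lack GFP.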